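# Making CD206-positive macrophages in nanocellulose without added cytokines

When differentiating human monocytes in 3D, people usually treat nanocellulose as an inert scaffold and add M-CSF and IL-4 to induce the M2 marker CD206. However, phosphorylated nanocellulose induces CD206 without added cytokines, to a level comparable to cytokine treatment on plastic.

Similarly charged, similarly stiff gels are not interchangeable, probably because their surface groups differ. Expect roughly four in five cells to be positive with phosphate, two in five with carboxylate and one in four with sulfate, although the exact gaps are uncertain. Unmodified gel does no better than plastic, at about one in five. Whether solids content or impurities also contribute isn't established, so check each new preparation.

Use phosphorylated gel for cytokine-free CD206 induction. The effect holds for previously frozen human blood monocytes grown for six days in birch-derived gel with serum-free MammoCult containing 4 µg/mL heparin. Expression stays comparable when the proliferation supplement drops from 10% to 1%. Transfer to other phosphorylated preparations, serum-containing or heparin-free media, mouse cells, cell lines or longer cultures isn't established.

Start with the following recipe, which works but isn't known to be better than other concentrations or mixing ratios.

1. Use autoclaved 0.5% (w/v) gel carrying about 0.84 mmol/g phosphate, with a storage modulus of 0.1–0.2 kPa.
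2. Keep dilution low by mixing one part 10× PBS with 19 parts gel, then one part concentrated CD14-selected cells with 20 parts gel. Aim for 2 million cells per mL.
3. Plate 40–50 µL per well of a 96-well plate and overlay with medium to 200 µL total. Add 100 µL of medium on day three.
4. Using about three donors, run parallel cultures of 100,000 cells per well on plastic with and without cytokines. For the cytokine control, give 50 ng/mL M-CSF from the start and 20 ng/mL IL-4 on day three.
5. On day six, remove the medium and digest each gel with 100 µL of 5 mg/mL cellulase for one hour at 37 °C. Measure live-cell yield and CD206 by flow cytometry, comparing within each donor because signal strength varies widely.

Call the resulting cells M2-like, since their suppressive function isn't established. Like their IL-4-treated counterparts, they carry negligible CD163. They also release two to three times as much IL-1β as unstimulated cells on plastic, though whether phosphate or 3D culture causes this isn't established. M-CSF plus IL-4 remains the right choice when you need conventionally defined M2a macrophages.

Adopt your phosphorylated gel if it yields enough live cells, clearly beats untreated plastic on CD206 and approaches the cytokine control. Otherwise, keep the cytokines or try another lot.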